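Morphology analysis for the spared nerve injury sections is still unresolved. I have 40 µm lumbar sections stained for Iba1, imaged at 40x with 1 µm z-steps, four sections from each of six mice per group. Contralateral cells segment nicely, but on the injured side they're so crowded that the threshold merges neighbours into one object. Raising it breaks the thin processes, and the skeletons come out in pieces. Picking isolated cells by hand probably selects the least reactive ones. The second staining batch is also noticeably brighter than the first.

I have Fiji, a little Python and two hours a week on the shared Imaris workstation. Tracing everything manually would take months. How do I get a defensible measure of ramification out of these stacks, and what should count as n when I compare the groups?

I would stop separating cells and measure process length per microglial cell across a fixed dorsal horn volume. Merged neighbours then matter little, and every cell contributes. Your n is six mice per group, with sections averaged within each mouse.

1. Code the files and outline the same region, such as medial laminae I to III, using anatomy rather than Iba1 brightness. Analyse the same depth in each stack, avoiding the cut surfaces and any poorly stained centre.
2. In Fiji, subtract background, apply a light 3D median filter and enhance processes with Tubeness, starting with sigma around 0.5 to 1 µm. Use hysteresis thresholding, available in scikit-image, which keeps faint processes connected to bright ones.
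3. Scale thresholds to each stack's background and noise using one fixed rule. Avoid normalising to mean Iba1 intensity, because injury raises it. Check overlays from both batches and sides before fixing the settings.
4. Skeletonise in 3D and run Analyze Skeleton with the correct voxel dimensions, discarding terminal spurs below about 2 µm. Make total length your primary measure, since fragmentation inflates endpoints and merging creates false junctions.
5. Count somata in the same volume, by hand or with Imaris Spots, and divide length by that count. Report cell density and length per volume too, because proliferation alone can lower the ratio.
6. Spend your Imaris hours tracing about a dozen small, randomly placed subvolumes covering both sides and batches. Check that automated error is no worse in crowded tissue, and that modest threshold changes preserve your conclusion.

Compare each mouse's ipsilateral to contralateral ratio between groups, which reduces batch effects, and include batch in the model. If batch coincides with group, restain spare sections together, because statistics cannot separate the two.

Should the skeletons still fail, count process crossings with test lines on systematically sampled planes and divide by soma count. This gives a relative index without thresholding and takes days rather than months.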